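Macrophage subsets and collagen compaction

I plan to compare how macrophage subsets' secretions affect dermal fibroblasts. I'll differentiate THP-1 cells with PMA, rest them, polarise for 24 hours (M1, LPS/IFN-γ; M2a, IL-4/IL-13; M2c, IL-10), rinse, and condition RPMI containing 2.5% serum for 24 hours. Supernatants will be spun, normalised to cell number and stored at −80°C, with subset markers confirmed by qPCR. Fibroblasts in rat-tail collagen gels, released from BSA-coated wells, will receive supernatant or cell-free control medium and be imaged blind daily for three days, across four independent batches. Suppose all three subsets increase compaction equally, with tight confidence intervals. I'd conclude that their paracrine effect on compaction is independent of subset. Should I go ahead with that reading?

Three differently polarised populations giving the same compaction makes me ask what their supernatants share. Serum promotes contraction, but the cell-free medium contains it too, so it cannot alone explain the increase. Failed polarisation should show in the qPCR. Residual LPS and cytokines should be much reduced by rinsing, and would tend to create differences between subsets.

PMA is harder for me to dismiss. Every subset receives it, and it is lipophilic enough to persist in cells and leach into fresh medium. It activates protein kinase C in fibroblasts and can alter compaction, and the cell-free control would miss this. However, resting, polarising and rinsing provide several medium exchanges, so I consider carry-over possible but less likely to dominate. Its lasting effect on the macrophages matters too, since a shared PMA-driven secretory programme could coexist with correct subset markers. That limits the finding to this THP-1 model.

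The supernatants also share a collection window, from 24 to 48 hours after stimulation begins. Is that when the subsets' secretions differ most? LPS drives a burst of TNF-α and IL-1β within hours, and output then subsides, especially once the stimulus is gone. The rinse therefore discards much of what makes M1 medium distinctive. These cytokines act on fibroblasts and could alter compaction, while the later medium may mostly hold factors common to all three subsets. Marker transcripts would not show which proteins reached the gels, and tight intervals would only establish that the late media act alike.

I would hold off on that reading and test the medium you now throw away. Save the 0–24 hour supernatants and run them beside the later ones, with serum matched at 2.5%. Since they contain polarising agents that can affect fibroblasts directly, compare each with its own agents incubated for 24 hours without cells. Subset differences beyond those caused by the agents would mean that the rinse had hidden a paracrine effect. Until then, the conclusion covers only secretions collected after washout.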